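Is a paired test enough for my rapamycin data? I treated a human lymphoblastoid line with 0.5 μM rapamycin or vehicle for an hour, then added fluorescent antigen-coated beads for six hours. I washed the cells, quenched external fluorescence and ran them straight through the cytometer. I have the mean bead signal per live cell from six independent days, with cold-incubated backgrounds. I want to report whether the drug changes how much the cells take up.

Yes, a paired analysis suits this question.

Rapamycin experiments become harder to interpret when T-cell IFN-γ is used to infer antigen processing. Treated B cells can elicit weaker responses even after washing, and even with peptide that needs no processing. Those assays need a matched peptide arm to separate general suppression from effects specific to particles.

Your cells went straight to the cytometer, where you measured the beads inside them. No T-cell response lies between the quantity you care about and your signal, so a peptide arm would have nothing to correct.

Subtract the matching cold background from each sample and average any replicate tubes. For each day, calculate ln(treated signal / vehicle signal). Run a two-sided, one-sample t-test of those six values against zero, which is equivalent to a paired test on the logs. Exponentiate the mean and its 95% confidence limits to obtain a fold change.

Keep gates and instrument settings the same within each pair, plot all six pairs, and report the result as the effect of rapamycin on bead uptake in this line.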